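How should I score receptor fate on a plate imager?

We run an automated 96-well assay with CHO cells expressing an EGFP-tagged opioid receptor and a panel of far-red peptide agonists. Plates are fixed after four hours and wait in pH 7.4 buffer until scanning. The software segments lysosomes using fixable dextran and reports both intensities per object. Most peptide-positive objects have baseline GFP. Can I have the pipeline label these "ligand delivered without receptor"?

Best answer: That label needs a bench control first, because the software cannot distinguish absent GFP from dark GFP. At lysosomal pH, EGFP loses roughly nine-tenths or more of its fluorescence. You might expect fixation and pH 7.4 storage to reverse that, but the tag can remain hidden until membranes are permeabilized.

1. Prepare duplicate wells for each agonist, plus no-agonist and untransfected controls.
2. Fix everything for 15 minutes in 4% paraformaldehyde.
3. Dispense saponin, at 0.25 mg/mL in neutral PBS, into one well of each pair and plain PBS into its partner. Leave for 20 minutes at room temperature.
4. Scan in neutral buffer with autoexposure disabled.
5. Segment on dextran throughout and compare GFP above background. Switching to LAMP-1 would add late endosomes and confound the comparison.

A gain with saponin means your original scoring missed delivered tag. With no gain, use "GFP not detected" until you have tried anti-receptor staining and protease inhibitors, since detergent cannot revive digested GFP.

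Support for this effect is narrow and qualitative, and leftover acid is only the suspected cause, so check one plate before changing the whole workflow.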